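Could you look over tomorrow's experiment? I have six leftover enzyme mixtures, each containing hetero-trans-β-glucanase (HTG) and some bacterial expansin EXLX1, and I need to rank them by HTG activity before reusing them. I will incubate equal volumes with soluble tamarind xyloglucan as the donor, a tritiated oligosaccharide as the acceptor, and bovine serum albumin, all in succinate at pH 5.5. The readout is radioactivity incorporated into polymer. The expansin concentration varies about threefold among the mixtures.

Working at HTG's optimum is the standard choice, and it fails when you want to detect expansin's stimulation on insoluble cellulose. That stimulation is negligible at pH 5.5 and strongest at 4.5, so such experiments need a pH chosen by the contrast with and without expansin. Your donor, however, is soluble xyloglucan, on which expansin gives no stimulation, so its varying concentration should not distort your ranking. Go ahead at pH 5.5 with the albumin included. Use triplicates, stay within the linear range, subtract inactive-enzyme blanks, and rank the mixtures by net counts.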